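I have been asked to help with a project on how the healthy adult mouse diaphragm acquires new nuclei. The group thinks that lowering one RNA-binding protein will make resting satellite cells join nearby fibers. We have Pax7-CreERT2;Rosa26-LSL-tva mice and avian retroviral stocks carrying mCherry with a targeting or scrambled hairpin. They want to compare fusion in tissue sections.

My first thought is to provoke division with an injury, since RCAS prefers cycling cells. But repair would itself drive the fusion I want to measure. Repeated intravenous doses can label enough satellite cells in intact muscle.

I will give tamoxifen, wait three days, and inject concentrated RCASBP(A) into the tail vein daily for three days. A few diaphragms collected at 72 hours should have no red fibers, which lets me attribute later ones to fusion. The others get fixed immediately at harvest, three weeks after the final dose, and stained for laminin with Pax7 or MyoD.

For each animal, I will divide red fibers by red single cells across whole sections, which helps offset uneven infection. Scrambled single cells should be over 95% Pax7+ and under 5% MyoD+. Against that baseline, more MyoD and a higher ratio would indicate that labeled cells left quiescence.

Success varies between labs, and I cannot assume it in diaphragm. I will first measure what fraction of Pax7+ cells turns red, using TVA-negative mice for background and EdU during dosing to reveal any bias toward dividing cells.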